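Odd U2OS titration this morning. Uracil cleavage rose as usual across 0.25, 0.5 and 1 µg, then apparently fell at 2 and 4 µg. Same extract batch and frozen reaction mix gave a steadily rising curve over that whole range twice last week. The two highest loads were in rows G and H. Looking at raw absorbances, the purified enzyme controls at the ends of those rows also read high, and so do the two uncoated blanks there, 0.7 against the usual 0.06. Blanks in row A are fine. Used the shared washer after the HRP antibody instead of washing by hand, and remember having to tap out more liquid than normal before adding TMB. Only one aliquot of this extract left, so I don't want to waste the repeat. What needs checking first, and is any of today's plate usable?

Check the washer first. High blanks and leftover liquid point to poor aspiration in rows G and H, leaving HRP antibody behind. Since cleavage lowers the signal, that extra colour looks like lost activity, and the extract cannot explain high uncoated blanks.

Before thawing the last aliquot:

- Run a dummy plate through the same program, checking dispensing and residual volume in G and H. Clear the pins, prime with fresh buffer and check aspiration height.
- Put HRP antibody in blocked, uncoated wells, wash some by machine and some by hand, then develop. If only the machine-washed G and H wells read high, you have your answer. If both sets do, check blocking and pipetting carryover.

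Rows G and H are unusable, and subtracting 0.7 won't rescue them because carryover varies between wells. The 0.25 to 1 µg points are provisionally usable if their own rows' controls match last week's and replicates agree. Clean blanks in row A alone don't clear the other rows.

For the repeat, wash by hand as before, spread replicates of each load across different rows, and include a blank in every row. If you only need a working load, last week's two curves already give you that, so you could save the aliquot.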